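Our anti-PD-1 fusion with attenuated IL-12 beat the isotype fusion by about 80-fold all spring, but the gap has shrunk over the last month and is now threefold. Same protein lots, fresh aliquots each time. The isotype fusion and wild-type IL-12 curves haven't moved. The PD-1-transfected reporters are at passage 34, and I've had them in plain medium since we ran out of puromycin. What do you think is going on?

My best bet is that your reporters are losing PD-1. Without puromycin, cells that have silenced or lost the transgene can take over. The targeted fusion depends on PD-1 for its advantage, while the isotype fusion and wild-type IL-12 don't, so their stable curves tell you that IL-12 signaling and the readout are intact.

Stain for surface PD-1 alongside an early-passage vial and parental cells. Look at both percent positive and intensity, since a uniform drop in density can also shrink the window. Then run all three proteins on early and current cells on the same plate. If the early cells restore the 80-fold gap, you have your answer.

To recover the assay:

- Thaw the earliest vial you have and add puromycin back after a day or two, at your established concentration. Bank plenty before returning to experiments.
- If you have no early stock, sort the PD-1-high cells or reselect for one to two weeks. Restain afterward, because resistant cells aren't necessarily PD-1-high.
- If few positive cells remain, remake the line and choose a clone with stable expression.

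If PD-1 looks normal and early cells also give a small gap, suspect the targeted protein next. Fresh aliquots don't exclude deterioration of the stored lot, so check SEC and binding to PD-1-positive cells, and try another lot if you have one. Preblocking with excess parental anti-PD-1 is a useful control here, as it should move the targeted curve onto the isotype curve and show how much targeting remains.

From here, keep the cells under selection between assays, replace them after about 10 to 15 passages, and record PD-1 staining with each run. I'd also repeat any variant rankings from the past month, since good constructs could have looked mediocre.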